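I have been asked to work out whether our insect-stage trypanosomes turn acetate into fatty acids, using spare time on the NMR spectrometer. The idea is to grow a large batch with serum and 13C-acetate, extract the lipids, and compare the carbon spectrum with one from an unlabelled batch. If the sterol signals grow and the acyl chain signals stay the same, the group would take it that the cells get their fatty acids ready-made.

I cannot draw that conclusion from unchanged signals. In procyclic T. brucei EATRO1125.T7T in SDM79 with 10% serum, carbon-13 GC-MS gives exactly that sterol-only picture, while 14C-acetate enters both classes about equally. Dilution in the large fatty acid pool is one possible cause, and that would affect NMR too. The gap could instead come from differences between those assays, so I need to check how my instrument fares.

First I will estimate the enrichment from the likely acetate incorporation and the size of the fatty acid pool. I will set that against the variation among several unlabelled extracts, since a single control tells me nothing about scatter.

Then I will measure incorporation directly in parallel flasks, with reference cells alongside. Each gets 10^8 cells, 5 ml of medium, 4 mM acetate and 10 µCi of [1-14C]acetate for 16 hours. I will keep glucose, threonine, leucine and proline at 4 mM apiece and match the NMR cultures to that medium.

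After extracting the lipids, I will dry them as two equal portions. One goes into methanol and sulfuric acid (40:1) at 80°C for an hour, after which I cool it, add water and recover the methyl esters with hexane. The other goes into chloroform and methanol (2:1) for sterols. I will spot measured aliquots on separate thin-layer plates, run them and count the bands.

To get nmol, I divide band dpm by the medium's dpm per nmol of total acetate, multiply by two and divide by the fraction spotted. Normalising to time and cell number gives me the rate of acetate label retention, which leaves out other precursors.

Stronger sterol signals would tell me that the tracer got in. I will answer the fatty acid question from the radioactive band, and use an unchanged acyl signal only to set an upper bound.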